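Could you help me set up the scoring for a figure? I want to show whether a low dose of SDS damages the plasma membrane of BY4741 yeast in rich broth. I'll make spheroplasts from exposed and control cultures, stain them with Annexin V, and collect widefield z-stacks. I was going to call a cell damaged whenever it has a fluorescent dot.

That rule will call unstressed cells damaged, because their bud scars bind Annexin V after digestion. Stain with Calcofluor white after the Annexin V, and inspect the chitin under each dot. If it forms a ring, it is a scar, so skip that dot. If it forms a spot, or there is none, count the dot. SDS damage coincides with chitin spots, so rejecting everything Calcofluor stains would lose your signal. Make sure control dots are mostly on rings, then plot the percentage of cells with off-ring dots in each culture.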